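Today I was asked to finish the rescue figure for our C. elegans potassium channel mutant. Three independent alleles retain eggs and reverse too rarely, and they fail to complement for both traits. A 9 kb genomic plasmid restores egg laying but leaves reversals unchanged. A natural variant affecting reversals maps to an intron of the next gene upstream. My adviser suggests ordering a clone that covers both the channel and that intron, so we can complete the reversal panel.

Rescue of one trait, together with a variant outside the gene, makes me suspect distant regulation. Extending just to that intron assumes the map lists everything the channel needs. It cannot, because elements identical between strains are invisible to mapping, and they could sit on either side.

So I will order overlapping fosmids covering about 25–40 kb in both directions, including the entire upstream neighbor, and co-inject them so they can recombine. That range is a starting guess drawn from a single locus. Each goes in at about 10 ng/µL with a fluorescent marker.

The comparisons are individual fosmids, the old plasmid and marker only. I need at least three lines per mix and three assays per line, scoring eggs and reversals separately.

Should reversals recover only with the full set, I will shorten each end in turn and check that disrupting the channel abolishes rescue. Should everything fail, more flanking DNA or complex genomic carrier comes next, since the alleles already implicate this gene.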